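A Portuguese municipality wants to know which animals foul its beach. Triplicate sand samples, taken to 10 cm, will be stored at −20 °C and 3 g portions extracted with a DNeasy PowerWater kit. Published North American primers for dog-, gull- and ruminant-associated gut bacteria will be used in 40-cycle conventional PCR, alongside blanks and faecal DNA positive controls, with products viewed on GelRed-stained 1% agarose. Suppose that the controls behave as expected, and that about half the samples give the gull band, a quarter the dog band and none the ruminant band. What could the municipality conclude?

Consider a gut bacterium dropped on your beach. Sun, salt and drying may soon kill it, but its DNA can linger in shaded sand for roughly days to weeks. Decay continues on the way to the laboratory, slowly if chilled, and nearly stops at −20 °C. Freezing may rupture the cell, but its DNA stays in the sand you extract, so it still reaches the PCR.

Would North American primers recognise it? Gut communities vary geographically, but these markers follow host biology and generally occur across continents. To overturn your result, other animals would have to account for most of the gull or dog bands. Occasional cross-reaction is plausible, but misidentification on that scale is unlikely.

The DNA may also arrive with inhibitors, or in too few copies from 3 g of sand. That could hide a trace source, but the frequent gull and dog bands argue against general extraction or amplification failure.

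The municipality can reasonably conclude that gulls and dogs both foul the sand, with the gull marker detected more widely, and that there is no evidence of ruminant input at the places and times sampled. These frequencies do not measure shares of faecal load or address untested sources, including people. Gull and dog management is a sensible place to start.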